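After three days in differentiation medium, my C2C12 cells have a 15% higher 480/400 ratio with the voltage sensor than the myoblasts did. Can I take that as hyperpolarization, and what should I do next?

Not yet. For an rEstus or ASAP-type sensor the direction is right, and myoblasts are known to hyperpolarize as Kir2.1 activity rises during differentiation. However, differentiation can also shift the ratio by 15% without any voltage change.

My main concern would be expression and background. Myotubes are thicker, their autofluorescence differs, and fusion changes sensor levels, all of which matter most in the weak 400 nm channel. Subtract values from untransfected cells at each stage, then plot ratio against brightness, which should be roughly flat. That subtraction won't remove sensor trapped inside the cell, which can be dark at 480 yet bright at 400, so a smaller trapped fraction in myotubes could mimic hyperpolarization. Check the 400 images at both stages for internal spots, and measure both channels on a thin membrane band drawn at 480 that avoids them.

Another candidate is pH, since alkalinization can raise the ratio of GFP-based sensors. In ASAP-type sensors the GFP faces outward, so bath pH is the one to match. If you imaged on different days, illumination drift could explain it too, so stagger the cultures and compare them in one session, in the same HEPES saline at the same temperature.

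The quickest useful experiment is to image both stages at rest, then bring the same cells near 0 mV with about 140 mM potassium replacing sodium, plus a few micromolar gramicidin. Wait for a plateau. If the ratios converge, the original difference was probably voltage, whereas a persistent 15% gap points to the measurement. Gramicidin can also shift intracellular pH, affecting any internal sensor, and myotubes may contract, so record high potassium alone first and redraw masks if cells move. In separate dishes, try 100 to 500 µM barium in sulfate-free, phosphate-free saline. A larger ratio drop in differentiated cells would support a Kir-dependent hyperpolarization.

Use at least three independent differentiations, and score myotubes separately from the remaining mononuclear cells, because a day three average mixes quite different populations.

For millivolts, calibrate each stage by imaging under voltage clamp, choosing small myotubes that clamp well. If the optical controls remain ambiguous, current-clamp recordings from about ten cells per stage would test the conclusion directly.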